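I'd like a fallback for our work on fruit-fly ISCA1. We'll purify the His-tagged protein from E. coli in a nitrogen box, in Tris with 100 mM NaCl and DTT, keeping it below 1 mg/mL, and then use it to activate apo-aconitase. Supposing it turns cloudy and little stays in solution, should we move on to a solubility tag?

Overconcentration is what most people would blame, but it's unlikely at under 1 mg/mL. Notice, though, that your fallback changes the protein while keeping a safeguard whose benefit you haven't measured. A measure that preserves most members of a class can serve one of them badly, and recloning would never tell you so.

I mean the nitrogen box. With His-tagged mouse ISCA1, anaerobic purification can end in precipitate, whereas air can give soluble protein with most of its [2Fe–2S] cluster, fit for transfer. We don't know why, other labs have had mixed results, and mouse ISCA2 does fine anaerobically. The fly protein could go either way, but you risk spending weeks replacing a sound construct.

Before cloning, share one pellet between the box and a cold purification in air, using the same buffers. Record UV-visible spectra of whatever stays soluble. Good iron and sulfide figures aren't enough, because oxygen can change the kind of cluster or the cysteines holding it. If the spectra disagree, stick with nitrogen and explore buffers or your new tag. If they agree, adopt the route that recovers more soluble, loaded protein. If air is your only source, establish the cluster type separately by whole-cell Mössbauer spectroscopy. Then return to the box for activation, supplying DTT and at least four irons per apo-aconitase.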